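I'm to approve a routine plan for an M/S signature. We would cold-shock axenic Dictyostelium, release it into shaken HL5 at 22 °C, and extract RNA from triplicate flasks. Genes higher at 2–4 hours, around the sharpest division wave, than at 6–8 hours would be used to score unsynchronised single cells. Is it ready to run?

The samples get their labels from what cells are visibly doing just after a shock. But expression runs ahead of behaviour, and a recovering cell may divide without its usual transcriptional preparation. Good synchrony doesn't guarantee representative RNA.

Here, ribosomal and other G2 growth genes are already peaking at 3 hours, while normal M/S markers tend to peak at 5–7, largely inside our supposed reference. The signature could come out backwards, and I'd report growing cells as M/S.

So the plan needs changing. The first division is a poor model of unperturbed M/S, probably owing to the cold, and I want the approach to the second. I'll sample hourly for 10 hours, omit 0–2 from the contrast, and provisionally keep genes that peak at 5–7 hours and significantly exceed their 3-hour level. These timings rest on little data, so overlap with markers from independently clustered, unsynchronised cells will settle the final windows.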